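Dear colleague,

One way to learn whether fly larvae avoid a bacterium is to mix it into their yeast and watch. With Erwinia carotovora, they leave if the food rests on nutrient agar, but remain on plain agar, where the bacteria probably lack the nourishment to make repellent cues.

Or take mouse pups separated from their mothers and weaned early. They look stressed and stunted on a low-protein recovery gel, yet nearly normal on wet chow, so the supposed separation effect may be malnutrition. In both cases, a background choice about feeding passes for a finding.

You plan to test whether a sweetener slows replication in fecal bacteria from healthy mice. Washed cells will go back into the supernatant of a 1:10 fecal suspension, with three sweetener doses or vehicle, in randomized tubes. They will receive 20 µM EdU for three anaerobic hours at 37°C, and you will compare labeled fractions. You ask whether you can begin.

Your comparison needs thriving controls, but nothing establishes that their medium is sufficient, and activity that is already stalled cannot be slowed. Your supernatant is the counterpart of the plain agar and the gel. I expect the larvae's kind of error, a hidden effect: all tubes will read near zero, and the sweetener will seem harmless.

Please change the medium first. Diluted supernatant by itself gives essentially no labeling in three hours, probably because these bacteria cannot replicate in it. Use one volume of supernatant to one of reduced BHI broth with hemin in every tube, which labels much as pure broth does. Confirm that vehicle tubes clearly exceed a no-EdU control before testing doses. Any difference will then concern replication potential in this mixture, and should not be presented as an effect in the gut.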